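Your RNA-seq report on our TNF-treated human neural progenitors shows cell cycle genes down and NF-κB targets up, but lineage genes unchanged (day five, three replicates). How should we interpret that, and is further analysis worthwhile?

The simplest reading is that TNF activated NF-κB and reduced proliferation, without a detectable shift in lineage at day five. Leaving the cell cycle needn't mean differentiating. However, three bulk replicates could miss a modest effect, a small responding population or a later change.

A day or so of further analysis is worthwhile:

1. Check the PCA and lineage fold changes with their confidence intervals, including batch in the model if samples were paired. Narrow intervals around zero support little effect, whereas wide ones are inconclusive.

2. Run ranked gene set enrichment with neuronal, astrocytic and oligodendroglial signatures to catch small, coordinated shifts. Inspect the genes driving any astrocyte signal, since many also respond to inflammation.

3. Look at quiescence, p53 and apoptosis signatures to help explain the cell cycle result. Treat senescence hits cautiously, as these overlap heavily with NF-κB targets.

If lineage remains flat, I'd stop mining the data. EdU, cleaved caspase-3 and cell counts will separate slower division from death, and a washout will show whether it reverses. If fate is the main question, remove TNF at day five, replate at equal density and differentiate for two to three weeks before counting DCX and MAP2-positive cells, allowing longer for GFAP. That matters especially if mitogens were present during treatment, since they can conceal a fate bias.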